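Someone selecting self-cleaving DNA naturally assumes that a faster gel band contains cut strands. With salt in the sample, however, intact guanine-rich strands can fold compactly and migrate to the same place, so folding is scored as catalysis.

An analyst measuring arginine by anion exchange makes a similar assumption about retention time. Unwashed glass vials contribute an almost coincident peak, probably from surface material, and dilute samples read high. Both measurements credit everything at one position to the expected substance.

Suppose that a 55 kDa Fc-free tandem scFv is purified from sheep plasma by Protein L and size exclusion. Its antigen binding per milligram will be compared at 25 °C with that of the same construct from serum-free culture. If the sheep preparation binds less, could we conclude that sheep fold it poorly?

The monomer peak stands where the band and the arginine peak stood. Any sheep protein within it would add mass without binding, imitating misfolded product.

The grounds for suspicion come from cattle. Contrary to binding charts, Protein L eluates from bovine plasma can contain IgG, albumin–product complexes and 50 kDa kappa chains that follow monomer. Sheep need their own check. Measure IgG by ELISA and, if it is found, pass the eluate through Protein G before sizing, collecting the Fc-free product unbound. Compare both preparations on silver-stained gels, looking for a 50 kDa band that halves on reduction. Repeat the binding comparison with the cleanest fractions before blaming folding.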